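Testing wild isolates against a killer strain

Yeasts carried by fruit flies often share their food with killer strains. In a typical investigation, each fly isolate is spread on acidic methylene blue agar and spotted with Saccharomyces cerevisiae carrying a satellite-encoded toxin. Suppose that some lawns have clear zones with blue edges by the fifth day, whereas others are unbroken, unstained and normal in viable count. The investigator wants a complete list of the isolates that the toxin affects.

The unbroken lawns cannot yet be left off the list. Zones, dye and counts reveal whether cells stop growing or die. A yeast that survives and changes shape escapes all three, and its late white halo is easily mistaken for heavy growth. Finding it takes more time, a microscope and a matched control.

First, prepare that control by growing the producer on rich medium containing about 5 µM cycloheximide. Check that it has lost both the satellite double-stranded RNA and its activity on a sensitive lawn. Curing will not work for chromosomal toxin genes. Spot the producer and control on the same lawns.

Next, read clearing and staining at about five days and continue incubating, noting white or raised rings separately each time. Let a known halo-forming pair, such as a Klus producer on a responsive Kodamaea ohmeri strain, determine when to stop. Failing that, inspection every second day for a fortnight is sensible, though untested.

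Then collect cells into buffered saline from the ring, from beside the control and from remote lawn. Where no ring exists, sample next to the producer. Apply one definition of elongation throughout, and use a counting chamber to obtain the ratio of elongated to normal cells.

Measure survival too, since elongation and killing can coexist. Dilute to 1,000 cells/mL, spread 100 µL and count colonies three days later. Divide the halo count by the remote-lawn count to obtain relative viability. Compare roughly ten independent replicates, applying Welch's t-test if variances are unequal.

Finally, tabulate inhibition, death and shape individually. Reserve "no response detected" for isolates showing no change in any after prolonged incubation with working controls. Nitrogen starvation, carbon source and temperature can all cause elongation, so a halo implicates the toxin only when the cured spot lacks it. This does not prove that purified toxin would suffice. Very few pairings have been examined, and the mechanism remains unknown.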